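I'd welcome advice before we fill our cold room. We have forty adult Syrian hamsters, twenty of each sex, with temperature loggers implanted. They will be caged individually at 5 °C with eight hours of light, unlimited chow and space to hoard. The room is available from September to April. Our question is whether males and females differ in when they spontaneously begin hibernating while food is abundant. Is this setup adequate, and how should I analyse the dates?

The date on which a Syrian hamster starts hibernating depends strongly on its food supply. With plenty, the wait is around three months. That becomes a problem when someone simply needs hibernating animals within a few weeks. They can allow three weeks of cold acclimation, then reduce the daily ration to 10, 5 and finally 3 g, bringing onset to about one month.

You are asking about spontaneous onset with abundant food, so that wait is your measurement. Rationing would impose a start date and could hide the sex difference you want to estimate. Your room booking is long enough, so go ahead with your setup.

1. Weigh every animal before transfer, match ages between the sexes, and spread both sexes evenly across the shelves. Call the transfer date day 0.
2. Keep chow and water available, leave hoards in place, and make cleaning and other disturbances the same for all cages.
3. Record core temperature at least every 90 minutes, making sure the loggers have enough battery and memory for the whole season.
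4. Define onset in advance, for example as the first fall below 10 °C. Record separately whether each animal rewarms unaided and continues to cycle.
5. Observe torpid animals' breathing for about five minutes each day. Agree limits on weight loss and bout length with your veterinarian, and call immediately if breathing cannot be detected.
6. Keep animals that never hibernate in the analysis, censored at the final day. Report deaths and welfare removals by sex, and check whether their handling affects the conclusion.
7. Plot Kaplan–Meier curves, give median onset for each sex where it is reached, and compare the curves with a log-rank test. As a secondary analysis, fit a Cox model with sex and starting weight, checking proportional hazards.

Expect a quiet first couple of months and a wide spread of dates. Neither is a reason to change the feeding.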